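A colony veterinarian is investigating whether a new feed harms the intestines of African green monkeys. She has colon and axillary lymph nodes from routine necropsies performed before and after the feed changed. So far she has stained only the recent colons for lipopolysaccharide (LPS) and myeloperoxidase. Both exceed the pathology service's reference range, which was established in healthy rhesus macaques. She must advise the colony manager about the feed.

1. Does exceeding this range demonstrate injury?

No. Green monkeys with intact barriers normally exceed healthy rhesus on both markers, sometimes resembling rhesus with chronic SIV.

2. Which comparison should she make?

She should stain the earlier green monkey colons alongside the recent ones and ask whether any increase exceeds variation between animals.

3. What would confirm a failing barrier?

A rise should be accompanied by epithelial breaks, measured as the percentage of length damaged on claudin-3 staining, and by LPS in axillary nodes, where healthy green monkeys have almost none.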